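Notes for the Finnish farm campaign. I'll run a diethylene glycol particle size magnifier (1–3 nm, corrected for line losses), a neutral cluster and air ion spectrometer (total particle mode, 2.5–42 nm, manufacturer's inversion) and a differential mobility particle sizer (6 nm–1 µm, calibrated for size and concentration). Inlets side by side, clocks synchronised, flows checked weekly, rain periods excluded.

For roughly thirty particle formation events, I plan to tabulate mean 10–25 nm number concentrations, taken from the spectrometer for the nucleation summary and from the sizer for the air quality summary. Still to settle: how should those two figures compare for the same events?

The sizer brings particles to a known bipolar charge equilibrium, selects them by mobility and counts them individually. The spectrometer uses unipolar corona charging and infers numbers from electrometer currents, so its concentrations depend heavily on the charging efficiency assumed in the inversion.

Could that separate the two figures even though both instruments cover 10–25 nm? Yes. In particle mode the spectrometer tends to read high, and nothing here ties it to a concentration reference. Adjacent inlets, flow checks and averaging over thirty events will not remove a systematic bias.

Expect the two to rise and fall together, with the spectrometer probably higher, by roughly 1.5-fold to several-fold. The actual factor must come from the overlap. Uncorrected, it would put a step in the merged distribution and inflate formation rates derived from the spectrometer about proportionally.

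Decision: use the calibrated sizer for 10–25 nm in both summaries. Calculate the spectrometer-to-sizer ratio by size bin and event, scale the spectrometer before merging, and note that the correction below 6 nm is an extrapolation.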